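A hasty reader, seeing neurons fire differently in S0859, would conclude that sodium-bicarbonate transporters control their firing. Yet a working dose of this transporter inhibitor can also silence GABA-A receptors, which shape firing themselves. In general, a blocker's effect includes everything it touches that feeds the measurement.

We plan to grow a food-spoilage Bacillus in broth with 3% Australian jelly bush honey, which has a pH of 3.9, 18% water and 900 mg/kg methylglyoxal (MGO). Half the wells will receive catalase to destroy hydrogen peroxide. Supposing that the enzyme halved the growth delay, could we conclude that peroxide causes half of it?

The inference rests on one blocker in a mixture with two active agents. If it weakens both, their losses are booked together.

| Part | Neurons | Honey |
|---|---|---|
| Blocker | S0859 | Catalase |
| Intended target | Transporters | Peroxide |
| Second contributor | GABA-A receptors | MGO |
| Direct check | Receptor response alone | MGO delay alone |

Both agents hold growth back, so one half could be an overestimate. Catalase can shorten the delay caused by MGO alone, by an unproven mechanism. Whether it does so with this isolate needs testing.

Make artificial honey with 900 mg/kg MGO and run it at 3%, with and without the same catalase dose. Record growth for 24 hours, because delayed cultures usually catch up. Time each well to 10% of the untreated maximum optical density, and subtract the time for broth with the same catalase treatment. Unless catalase removes more delay from the real honey than from the artificial one, beyond replicate error, no peroxide contribution has been shown.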